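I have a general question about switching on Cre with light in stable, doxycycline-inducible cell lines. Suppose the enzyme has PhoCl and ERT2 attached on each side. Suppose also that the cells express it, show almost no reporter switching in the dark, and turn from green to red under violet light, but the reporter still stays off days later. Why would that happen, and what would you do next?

This happens in HEK293T cells, and its cause has not been established. The protein photoconverts without giving detectable recombination, and forcing it into the nucleus with 4-hydroxytamoxifen does not help. One untested idea is that few molecules break at both PhoCl sites, so the remaining attachment obstructs Cre. Another is that the enzyme is too weak, since the version known to fail is also missing Cre's first 16 residues.

First confirm that you have this problem. Set up wells with no treatment, light alone, doxycycline alone and both, plus a constitutive Cre control. Inspect PhoCl as soon as the light goes off, because the red lasts only minutes, and read the reporter five to six days after induction. If constitutive Cre cannot switch it, attend to the reporter or delivery. If expressed PhoCl fails to redden, adjust the illumination. If light gives enough recombination above doxycycline alone, keep the construct, as such designs can work in other settings. If the controls pass and light adds nothing to a low background, rebuild. That outcome cannot tell the two explanations apart, but the replacement covers both.

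Make Cre-PhoCl-ERT2-ERT2 from full-length Cre with a free N-terminus, linking the two ERT2 domains through seven flexible glycine and serine residues. It needs just one break to lose both anchors. It outperforms the flanked version in HEK293T cells and works with little background in intestinal organoids and mouse gut and skin.

You pay with some dark recombination, which the second ERT2 only partly suppresses. At high expression in HEK293T cells, the light effect is about twofold at most. Therefore, sort low expressers before putting in the reporter, and start a doxycycline titration at 2 and 10 nM.

Induce for around 24 hours, renew the medium, and apply three 30-second pulses of 405 nm light at 0.5 mW/mm² at four-hour intervals, a practical schedule that may not be optimal. Light-induced recombination falls with expression too, so stop lowering the dose while you still get enough recombined cells.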